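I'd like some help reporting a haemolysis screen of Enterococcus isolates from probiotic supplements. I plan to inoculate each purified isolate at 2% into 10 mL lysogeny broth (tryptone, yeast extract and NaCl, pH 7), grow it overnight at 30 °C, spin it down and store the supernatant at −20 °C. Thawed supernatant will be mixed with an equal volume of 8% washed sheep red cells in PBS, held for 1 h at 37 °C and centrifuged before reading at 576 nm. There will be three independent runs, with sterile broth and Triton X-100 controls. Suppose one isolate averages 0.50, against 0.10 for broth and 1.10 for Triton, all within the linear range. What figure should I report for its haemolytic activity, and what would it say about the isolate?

Your readings give 40% haemolysis relative to Triton, calculated as 100 × (0.50 − 0.10)/(1.10 − 0.10), which suggests that the isolate releases something that lyses red cells.

Because enterococci make lactic acid, it is reasonable to ask whether acidity could be responsible. Substantial acid lysis within an hour would need the mixture to reach roughly pH 5 or below. Your broth has no added sugar and little fermentable carbohydrate, so the culture should acidify only slightly. Its peptides provide some buffering, and the equal volume of cells in PBS adds more. Acid is therefore not a credible explanation here, and the broth control accounts for background from the medium.

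Report 40% haemolysis, with the standard deviation across the three runs, specifying 50% supernatant and 4% sheep red cells for 1 h at 37 °C. The isolate produces cell-free haemolytic activity under these conditions. The screen does not identify the molecule responsible, but this is a real positive and an unfavourable safety finding for a probiotic strain.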